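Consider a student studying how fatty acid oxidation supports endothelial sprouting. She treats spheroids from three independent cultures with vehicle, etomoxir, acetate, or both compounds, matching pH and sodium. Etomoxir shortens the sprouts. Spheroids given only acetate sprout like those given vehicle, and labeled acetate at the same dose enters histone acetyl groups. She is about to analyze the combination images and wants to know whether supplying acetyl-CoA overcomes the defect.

A rescue becomes misleading when the supplement itself produces the defect. This can happen in airway epithelium, where 5 mM acetate or citrate can prevent differentiation, possibly by feedback on fatty acid oxidation. There, one lowers the dose and separately asks whether blocking cytosolic acetyl-CoA production reduces ciliation, accepting a null only after confirming depletion and trying knockdown or BMS-303141. Experience differs among laboratories, so each system needs its own check.

This student already has hers. Acetate leaves sprouting intact, and the label shows that it reaches the pool serving the cytosol and nucleus. She should analyze the rescue in the ordinary way.

Let V, I, and B be mean log sprout length under vehicle, inhibitor, and both compounds. She calculates the fraction rescued, (B − I)/(V − I), for each culture and reports the mean with its uncertainty. A value near one supports acetyl-CoA shortage as the reason for poor sprouting. An intermediate value indicates partial rescue, while a value near zero counts against a shortage in that pool as the sole explanation.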